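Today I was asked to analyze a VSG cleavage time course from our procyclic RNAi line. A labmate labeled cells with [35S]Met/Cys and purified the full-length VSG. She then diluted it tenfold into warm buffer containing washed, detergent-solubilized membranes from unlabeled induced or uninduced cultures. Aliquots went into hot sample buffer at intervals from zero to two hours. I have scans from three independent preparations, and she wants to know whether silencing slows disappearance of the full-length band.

The natural first move is to normalize to time zero and fit an exponential decay. Before doing that, I should ask whether anything could have added labeled VSG after the clock started.

That can happen in living procyclics, where some lines continue incorporating radioactive amino acids for up to half an hour after dilution. The fresh protein obscures precursor loss, and cycloheximide at the start of the chase prevents it. Here, though, the radioactivity entered the reaction as purified, finished protein. These tubes have neither a working translation system nor a pool of labeled amino acids. An inhibitor would have nothing to stop, so the first aliquot is a sound reference.

I'll subtract background, divide by that aliquot, and fit every point to F(t) = exp(−kt). Provided the curves fit well, I'll report ln(2)/k with confidence intervals and compare conditions across the three preparations. I'll also confirm that membrane input was matched and that the fragment grows as the substrate disappears. Any half-time over two hours will be marked as extrapolated.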